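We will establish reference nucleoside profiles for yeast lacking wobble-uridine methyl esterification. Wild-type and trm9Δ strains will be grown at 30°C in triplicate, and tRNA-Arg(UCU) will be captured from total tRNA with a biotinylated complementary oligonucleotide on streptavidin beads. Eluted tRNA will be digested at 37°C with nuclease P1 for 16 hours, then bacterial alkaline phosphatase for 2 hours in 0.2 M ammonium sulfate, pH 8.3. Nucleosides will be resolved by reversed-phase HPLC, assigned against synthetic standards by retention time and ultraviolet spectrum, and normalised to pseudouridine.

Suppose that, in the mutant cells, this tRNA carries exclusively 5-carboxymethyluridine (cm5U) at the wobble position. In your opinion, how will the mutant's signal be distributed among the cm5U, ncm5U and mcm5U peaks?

The step that draws attention is the phosphatase incubation in 0.2 M ammonium sulfate at pH 8.3, which contains some tens of millimolar free ammonia. Could that turn cm5U into its amide, ncm5U, and create an apparent cellular intermediate?

For that to happen, the side chain would need to be an ester or another activated acyl group. In cm5U it is a free carboxylic acid, almost entirely ionised at this pH. A carboxylate is a very poor electrophile with no usable leaving group, and amide formation from it is unfavourable in water. Neither nuclease P1 nor alkaline phosphatase activates it, so two hours at 37°C will produce no meaningful amount of amide. The methyl ester of mcm5U can undergo some hydrolysis or ammonolysis in alkaline buffer, which could explain minor peaks in the wild type, but the mutant tRNA as specified contains no ester.

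Essentially all of the mutant's wobble nucleoside signal should therefore appear in the cm5U peak, with ncm5U and mcm5U at background. Nothing in the digest can supply the missing methyl group. After normalising to pseudouridine and allowing for its copy number and the different ultraviolet responses, cm5U should approach one residue per tRNA. The digestion is suitable as written for establishing this mutant's reference profile.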